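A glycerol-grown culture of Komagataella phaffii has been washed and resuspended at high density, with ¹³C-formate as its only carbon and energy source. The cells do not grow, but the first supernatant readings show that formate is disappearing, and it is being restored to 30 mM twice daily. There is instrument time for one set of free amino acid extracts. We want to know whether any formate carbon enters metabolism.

The usual approach is to feed for days and harvest last, which wrongly assumes that a free pool keeps its label.

Consider a pool of constant size P and labelled fraction E. Assimilation supplies labelled molecules at rate a, old biomass supplies unlabelled ones at rate u, and molecules leave at rate a + u. Then

P × dE/dt = a − (a + u)E,

so E moves towards a/(a + u). Assimilation costs ATP and reducing power, yet oxidising formate yields only one NADH. If the cells starve, a shrinks while u continues, and E falls despite refeeding. By 72 hours, expect losses in most pools, though methionine may hold.

Therefore harvest at about 24 hours, while formate is still being used. At each feed, calculate

q = (concentration after previous feed − current concentration)/(elapsed time × cell density),

and harvest sooner if q drops sharply. Estimate labelling as the decrease in the M+0 (all-¹²C) fraction against unlabelled-formate controls.

Starvation is an inference and the timing is approximate, so check with a later sample when you can.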